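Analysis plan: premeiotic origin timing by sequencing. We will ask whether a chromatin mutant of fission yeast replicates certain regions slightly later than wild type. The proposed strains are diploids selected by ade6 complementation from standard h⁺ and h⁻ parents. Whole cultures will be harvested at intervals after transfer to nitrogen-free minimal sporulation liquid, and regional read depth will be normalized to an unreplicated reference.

Before collecting DNA, we will rebuild both genotypes from P and M parents carrying nonswitching H1Δ17, each linked to a different antibiotic marker. We will mate them on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones. Both features will be kept because the selection may account for part of the improved uniformity.

Starved ade6 diploids can contain cells that mate or fail to express both mating types, probably owing to mat1 instability. Sequencing pools their DNA with that of meiotic cells, and nothing can be gated out afterwards. Cells that never enter meiosis would dilute the replication signal, so unequal entry might resemble a delay. How often this alters conclusions is unknown.

For several independent clones, we will confirm meiosis by microscopy and follow DNA content by cytometry, with starved mei3Δ and mei4Δ diploids marking 2C and 4C. The new strains do not ensure synchrony, so we will compare whole time courses. We will report a regional delay only if it recurs across clones at comparable overall replication.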